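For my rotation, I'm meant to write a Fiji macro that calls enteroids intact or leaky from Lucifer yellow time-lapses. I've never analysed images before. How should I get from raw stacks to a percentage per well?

First ask which way your enteroids face. Apical-out ones brighten when leaky, but intact, differentiated basal-out ones can pump Lucifer yellow into their lumens. This varies between cultures, so check your controls. If untreated lumens brighten and EDTA dims them, score retention rather than entry.

Do one well by hand with Plugins > Macros > Record running, which drafts the macro for you.

Import with Bio-Formats and pick a slice through each enteroid's middle, since projections mix in bath signal. Outline enteroids on brightfield if available, as leaky ones vanish in fluorescence. Blur, threshold, fill holes and run Analyze Particles, then shrink each outline to exclude the wall. Use Multi Measure for lumens and nearby bath over time, checking for drift.

For entry, divide lumen by bath (high means leaky). For retention, divide that ratio by its value at the end of loading (low means leaky).

Choose one timepoint and cutoff that separate untreated from EDTA-treated controls, and keep both fixed. Report leaky divided by total scored, times 100, separately listing those already filled at the start (entry) or never loaded (retention). Before batching, check about 50 calls by eye, blinded.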